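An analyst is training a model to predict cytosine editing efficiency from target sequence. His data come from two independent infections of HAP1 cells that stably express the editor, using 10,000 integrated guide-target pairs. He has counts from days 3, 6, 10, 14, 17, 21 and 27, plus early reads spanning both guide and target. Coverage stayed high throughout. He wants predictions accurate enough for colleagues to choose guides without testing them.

**1. Most people would first train on day 27, since edits are irreversible. What could go wrong?**

The model could learn from deflated, noisy labels. Beyond roughly three weeks, editing and replicate agreement can deteriorate even at high coverage, possibly because cells with weak editor activity multiply faster.

**2. Which samples should supply the labels?**

Days 10–17 are the likely choice, but support for that range is limited to one cell line. He should require 100 reads per guide in each compared sample, plot average C-to-T conversion at positions 4–8 over time, and calculate correlations between infections and between days. He then takes consecutive days with near-peak editing and good agreement. Later days qualify only if both persist.

**3. How should he build the labels?**

For each infection, guide and position, he adds edited reads across those days and divides by the corresponding total reads. He checks correlation and mean squared differences before merging infections, then divides by each guide's correctly paired fraction from the early reads. Good performance on held-out guides cannot replace this work, because their labels would share any downward bias.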